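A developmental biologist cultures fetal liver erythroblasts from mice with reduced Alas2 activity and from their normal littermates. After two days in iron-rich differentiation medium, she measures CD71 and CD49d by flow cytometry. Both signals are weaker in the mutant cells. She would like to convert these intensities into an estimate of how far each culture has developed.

Begin with what produces each signal. For a cell at stage s, write:

CD71 = f(s) + a

CD49d = g(s) + b

Both f and g decline during terminal maturation, while a and b represent any effects of disturbed heme and iron metabolism. Ordinary staging assumes a = b = 0. If one disturbance makes both sufficiently negative, a younger cell reads as older on both channels. Two measurements cannot determine three unknowns, and replication leaves the offsets intact. No correction factor is available.

It follows that s needs a different measurement. Score May-Grünwald-Giemsa cytospins blind, using nuclear condensation and cell size, because cytoplasmic color itself depends on heme. These counts set the direction.

Since morphology also has errors, test the cause. Bypass Alas2 with 5-aminolevulinic acid, starting at 1 mM and checking tolerance. More heme and more late forms support a heme-dependent lag.

Finally, equal fluorescence need not mean equal s, so control later assays with normal cells harvested early enough to look no more mature than the mutants.

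The evidence for such offsets is limited and comes from human cells. Comparing slides with flow will test whether they occur in these mice.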